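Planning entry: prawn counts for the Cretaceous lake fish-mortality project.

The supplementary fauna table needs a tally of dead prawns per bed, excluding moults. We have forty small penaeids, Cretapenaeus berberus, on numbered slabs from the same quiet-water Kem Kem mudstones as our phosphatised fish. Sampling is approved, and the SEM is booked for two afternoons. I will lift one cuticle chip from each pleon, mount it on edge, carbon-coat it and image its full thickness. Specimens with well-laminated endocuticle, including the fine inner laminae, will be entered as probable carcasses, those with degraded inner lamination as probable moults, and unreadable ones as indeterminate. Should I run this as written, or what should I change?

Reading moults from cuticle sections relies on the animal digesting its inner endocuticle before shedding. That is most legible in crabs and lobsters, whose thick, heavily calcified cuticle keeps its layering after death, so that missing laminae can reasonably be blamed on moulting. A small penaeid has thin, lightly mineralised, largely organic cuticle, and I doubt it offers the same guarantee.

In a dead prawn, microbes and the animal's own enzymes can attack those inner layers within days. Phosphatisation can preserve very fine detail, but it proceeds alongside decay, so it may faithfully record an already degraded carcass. All this still assumes that moulting visibly strips the laminae in the first place. My tally rests on that, since every well-laminated chip becomes a death. Yet if thin cuticle decays differently from a lobster's, might it also be shed differently, with its layering left in place?

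I could not settle that by argument. It has been observed experimentally that these prawns' moults can keep even the fine inner laminae, though the observations are few and weaker resorption is only a guess at why. A chip from an unmistakable moult would be the way to see it. Neither intact nor degraded lamination is therefore safe to score.

Muscle is more direct, because no moult contains it, and the phosphatised fish make its survival plausible. Where neighbouring prawns routinely retain it, an empty body becomes informative too.

I will replace chipping with whole-specimen examination, as lamination risks counting moults as deaths. Phosphatised muscle will mean carcass. After checking that it is commonly preserved in the bed, I will call clearly empty specimens moults, especially articulated ones lacking the carapace, and leave doubtful ones indeterminate.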